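Dear colleague,

ChIP-seq is supposed to list the places where a protein binds DNA. At one inducer dose, though, a bacterial strain can appear to lack sites that emerge at a higher one, probably because little of its protein is in the tight-binding form.

Likewise, an inhibitor dose that silences one kind of proteasome, a protein-degrading complex, leaves a less sensitive kind partly working, as though it lacked the targeted subunit. In each, a dose sufficient for one case hides a real capacity in another. That brings me to your plan.

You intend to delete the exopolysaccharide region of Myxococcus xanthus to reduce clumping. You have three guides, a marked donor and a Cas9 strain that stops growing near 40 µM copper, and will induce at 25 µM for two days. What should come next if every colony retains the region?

Your guides, like those sites and proteasomes, would have been judged at just one dose. Weak ones probably need more Cas9, so you might abandon constructs that can do the job. Toxicity makes your case different, because you must shorten the exposure as you raise it.

Fortunately, the concentration that stops growth is no ceiling for editing. Cells can take far more for one generation and recover. Grow them uninduced for 48 hours, wash, and give 200 µM copper for four hours, without selecting for any marker that repair removes. Plate in soft agar without inducer. A rescued guide may manage only around 1%, and some never work, so screen about 300 colonies each before ordering new ones.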